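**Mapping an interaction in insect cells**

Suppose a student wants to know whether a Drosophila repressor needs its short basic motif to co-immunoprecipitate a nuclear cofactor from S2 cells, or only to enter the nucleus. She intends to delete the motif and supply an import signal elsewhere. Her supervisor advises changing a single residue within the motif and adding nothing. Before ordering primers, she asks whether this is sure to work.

A supplied signal can restore co-immunoprecipitation and so conceal a motif's importance. Can a single substitution expose what was concealed? Yes, it does for tagged Arabidopsis VIN3 and VAL1 overexpressed in HEK293T cells, though a fly pair may give no clear answer. She should put alanine at position three of the four-residue import core, where importin best tolerates change, add no signal, and verify nuclear location microscopically. Retained association settles nothing. Lost association, with good expression, shows that nuclear entry is insufficient, and she should then test binding with purified proteins.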